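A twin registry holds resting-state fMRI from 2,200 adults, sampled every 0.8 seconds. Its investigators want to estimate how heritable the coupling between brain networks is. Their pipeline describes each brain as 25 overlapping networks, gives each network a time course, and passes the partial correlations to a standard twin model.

A hasty analysis would estimate heritability for connections that may not exist. A broad network contains temporally distinct parts, and forcing them into one time course probably creates spurious edges that vary between people.

Before modelling the twins, fit stochastic PROFUMO (sPROFUMO) with 100 and 150 modes, keeping 25 as a reference. Larger fits retain the broad networks and add overlapping modes for their parts. In large cohorts, connectivity becomes sparser and far more alike across people.

Count the non-empty, non-artefactual modes in the group and in individuals. Classic PROFUMO can eliminate all but about 40, and changing version alone may not prevent this. Smooth cortex and subcortex uniformly to about 5 mm FWHM, and omit subject-level SVD reduction.

Using all valid modes, compute Tikhonov-regularised partial correlations, starting at 0.01, and apply z = atanh(r). Select the dimensionality by cross-validated prediction of a trait outside the genetic analysis.

Shrinkage toward the group prior could also make people look alike. Before estimating heritability, confirm that split halves identify individuals using time courses regressed without that prior.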